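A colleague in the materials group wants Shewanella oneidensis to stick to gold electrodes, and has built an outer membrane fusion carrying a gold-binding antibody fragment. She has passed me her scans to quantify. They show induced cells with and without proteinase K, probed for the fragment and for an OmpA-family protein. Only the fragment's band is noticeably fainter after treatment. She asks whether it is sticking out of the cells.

A band fades whenever protease meets its protein, and that can happen in two places. The enzyme may cut cargo outside, or it may cross an envelope weakened by the fusion and cut cargo within. Her scans add those losses together. An anchored control may barely register the second route, which in E. coli can remove around half of an internal protein with OmpA nearly intact. I do not know its size in Shewanella, so these scans cannot settle her question.

What I need is a soluble periplasmic protein, such as SurA, measured in those very samples, plus a lysed-cell digest showing that it can be degraded. Then I can compare surviving fractions, protease lane over mock lane. Equal survival would mean that leakage suffices to explain the fading. Only fragment survival clearly below the marker's, across replicates, would count towards display.

Should the marker be badly depleted, I will suggest gentler induction and keep my verdict qualitative. I will also request immunofluorescence without permeabilization, including known surface and periplasmic controls, though dark cells alone might just mean a masked epitope.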